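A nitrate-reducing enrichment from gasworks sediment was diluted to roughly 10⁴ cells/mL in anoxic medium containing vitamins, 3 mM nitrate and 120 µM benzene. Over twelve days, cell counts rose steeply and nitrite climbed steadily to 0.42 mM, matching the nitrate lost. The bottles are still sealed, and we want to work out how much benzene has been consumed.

Start from the electrons. Complete oxidation of benzene releases 30. Reducing nitrate to nitrite accepts two, and reducing it to nitrogen gas accepts five. Assuming denitrification, the electrons accepted are:

E = 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed).

Every donor contributes, so, neglecting biomass:

E = 30 × benzene consumed + background electrons.

This reduces to benzene = nitrite/15 only if the background is zero and reduction stops at nitrite. After heavy dilution, however, other community members can grow first, apparently on additives such as vitamins, and background can supply all of E. Steady, one-for-one nitrite accumulation therefore suggests that little or no benzene has been consumed here, although division gives 28 µM.

Once degradation begins, nitrite tends to accumulate more slowly and the second term of E matters. Even background-subtracted nitrite can then underestimate consumption severalfold. Subtract electrons instead:

Benzene respired ≈ (E with benzene − E without benzene)/30.

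Total consumption will be higher because some benzene becomes biomass. Confirm it by gas chromatography in replicates against uninoculated bottles. Include vitamin-free controls, since the vitamins' role is inferred only from timing.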